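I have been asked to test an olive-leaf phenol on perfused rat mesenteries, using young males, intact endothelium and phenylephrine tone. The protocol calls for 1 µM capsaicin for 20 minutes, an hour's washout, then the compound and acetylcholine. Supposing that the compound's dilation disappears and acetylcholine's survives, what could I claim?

I would be trusting one broad control to show that a treatment spared everything except its target. Connected processes can fail without moving such a control, and their loss is then misattributed. Streptomycin, used to halt photosystem repair in leaves, also delays removal of a protective pigment, seemingly indirectly, even when fluorescence looks no worse. The pigment needs its own assay.

My equivalent is endothelial nitric oxide (NO). If the compound depends on it, I could announce a neural mechanism that doesn't exist.

Capsaicin empties calcitonin gene-related peptide onto this bed, and by my testing time stimulated NO production will be nearly gone. Acetylcholine relaxation will survive on prostanoids and hyperpolarization. I could therefore claim only capsaicin sensitivity.

I'll isolate NO in companion beds, using 10 µM indomethacin, 70 mM KCl and 100 nM acetylcholine, against vehicle controls. I'll also test the compound under indomethacin plus 100 µM nitro-L-arginine, allowing at least 45 minutes. If capsaicin still reduces its dilation there, I'll have support for nerves.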